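A transposon sits in the HAP1 gene of the commonest laboratory yeast, partly disabling a regulator and raising free heme. A heme sensor that reads mid-range there is usually close to its floor in strains with intact HAP1, where a real decrease can pass unseen.

Mouse transfer experiments have an unexplained counterpart. When two normal donors compete in a host without lymphocytes, CD8 T cells tagged CD45.1 can finish severalfold ahead of those tagged CD45.2. A mutation in the losing donor would be blamed unfairly. Neither reference stock is as neutral as its routine use suggests.

**Worked case**

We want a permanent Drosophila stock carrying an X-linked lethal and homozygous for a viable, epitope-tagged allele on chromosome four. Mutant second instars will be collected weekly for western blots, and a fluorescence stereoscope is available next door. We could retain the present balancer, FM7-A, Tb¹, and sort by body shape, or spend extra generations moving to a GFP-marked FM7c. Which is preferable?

The shorter route depends on a stock being normal in a place unrelated to its purpose. Inherited quirks in such places surface as apparent effects of the new manipulation. The balancer corresponds to the reference yeast or mouse, and the tagged allele would take the blame, appearing lethal in homozygous balancer males. A matched control could expose that error, as it does in mice, but would not produce the stock.

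FM7-A is an X;4 translocation, and its unmarked fourth bears the rDNA and essential X-tip genes. Two tagged fourths leave no place for it, so balancer males die, and a stock carrying an X-linked lethal has no other fathers.

Take the second route. Cross lethal-bearing females to fluorescent FM7c males, and establish the stock from fluorescent, non-Tubby daughters. Then make the tagged fourth homozygous, confirming by PCR that the untagged allele is gone. This also eliminates the translocated piece.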